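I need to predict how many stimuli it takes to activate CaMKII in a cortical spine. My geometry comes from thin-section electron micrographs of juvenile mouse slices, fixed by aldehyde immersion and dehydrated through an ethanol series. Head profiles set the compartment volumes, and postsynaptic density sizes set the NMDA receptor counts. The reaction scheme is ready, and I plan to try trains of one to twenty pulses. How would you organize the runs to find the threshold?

Multiply your head volumes by 1.81 before the sweep, and keep the receptor counts as they are. Your preparation can leave heads at little more than half their volume without altering postsynaptic densities (PSDs). The right calcium influx would then enter too small a space, making activation look too easy. Enlarging the entire spine would also bias the threshold by adding about 50% more receptors.

For consistency, scale head diameter by 1.22 and head membrane area by 1.49, including where area sets pump numbers. Do not extend these factors to the neck. Then run one to twenty pulses in both the original and adjusted geometries, and report both thresholds. Activation is nonlinear, so you cannot just rescale the answer afterward.

These factors are provisional, and not every lab sees this shrinkage. Test them with matched high-pressure-frozen and chemically processed tissue from the same mice, using around 300 profiles each. Fit the head-area multiplier k by minimizing χ², verify overlap across all sizes, and replace 1.81 with (√k)³. Examine PSD lengths on their own.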